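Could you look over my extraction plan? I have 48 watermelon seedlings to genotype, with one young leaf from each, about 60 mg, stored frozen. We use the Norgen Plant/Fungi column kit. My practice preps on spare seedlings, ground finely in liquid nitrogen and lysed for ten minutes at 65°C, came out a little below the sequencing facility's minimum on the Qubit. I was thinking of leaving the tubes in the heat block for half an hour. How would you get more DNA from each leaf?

Skip the heat block and lyse for ten minutes at about 25°C, inverting two or three times, with everything else unchanged. With this CTAB-based kit, young watermelon leaves should give roughly half again as much DNA, probably with better A260/A230. Heat may dissolve polysaccharides that hinder column binding, so extra heating is no sure gain. That explanation is unproven and the evidence comes from one laboratory, so first split some spare powders equally between the two temperatures and compare Qubit yields. Keep 65°C for grasses or SDS-based kits.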